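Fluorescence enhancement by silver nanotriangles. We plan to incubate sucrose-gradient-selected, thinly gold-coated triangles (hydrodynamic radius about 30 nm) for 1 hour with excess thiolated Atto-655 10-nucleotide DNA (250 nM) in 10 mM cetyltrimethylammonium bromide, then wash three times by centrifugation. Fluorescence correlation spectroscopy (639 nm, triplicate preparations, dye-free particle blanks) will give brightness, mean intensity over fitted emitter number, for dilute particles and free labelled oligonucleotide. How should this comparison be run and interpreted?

I first need to ask what counts as one emitter. Correlation spectroscopy counts independently diffusing objects, so a free oligonucleotide contributes one dye, while a triangle contributes all its dyes together. The brightness ratio is therefore approximately the number of dyes per particle multiplied by the average enhancement per dye.

Could loading be close to one? A particle this size has roughly several thousand square nanometres of surface, and I am offering it excess thiolated DNA. Even sparse coverage could mean tens of strands. Fifty dyes, each quenched to half brightness, would look like 25-fold enhancement. Dye-free blanks measure the particle's own emission but cannot correct this.

I also wonder about unbound DNA. Three washes should remove most of it, although cationic surfactant can associate with DNA and carry it through. Residual free dye would lower the apparent particle brightness, so I would check the last supernatant and look for a fast diffusion component. I expect this to matter much less than loading.

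I would therefore measure loading independently, by counting particles with nanoparticle tracking, releasing the DNA by thiol displacement or metal dissolution, and quantifying it against identically treated standards. I would also dilute the labelled strand with unlabelled thiolated DNA at constant total concentration. Brightness should level off once fluorescent particles rarely carry more than one dye, provided that signal exceeds the blank. Both particles and free oligonucleotide should be measured in matched medium at the same nonsaturating power, with background correction and a check that the reference diffuses as single strands.

As planned, the experiment gives brightness per particle, and a large ratio will probably mostly reflect loading. I would claim enhancement only if the ratio remains above one after dividing by dyes per fluorescent particle, or in the single-dye limit.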